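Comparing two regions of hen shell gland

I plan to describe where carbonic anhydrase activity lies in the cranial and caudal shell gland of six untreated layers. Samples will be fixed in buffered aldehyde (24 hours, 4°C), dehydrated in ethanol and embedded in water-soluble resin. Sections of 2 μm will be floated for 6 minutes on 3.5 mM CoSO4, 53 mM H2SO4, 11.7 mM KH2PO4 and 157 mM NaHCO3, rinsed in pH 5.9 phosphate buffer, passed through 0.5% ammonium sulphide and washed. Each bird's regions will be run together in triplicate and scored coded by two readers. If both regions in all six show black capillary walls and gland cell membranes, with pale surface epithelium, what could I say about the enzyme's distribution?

Your stain is Hansson's cobalt method, developed largely on mammalian tissues such as kidney and later adapted to resin sections. It relies on enzyme surviving fixation, on carbon dioxide escaping from a floating section so that local alkalinity precipitates cobalt, and on the tissue not trapping much cobalt by itself. Gas escape depends on your thin, floating sections and will work equally well in a hen.

Cobalt trapping deserves thought in an organ that makes shell, because calcium deposits can take up cobalt and blacken with sulphide. However, the shell gland passes calcium rapidly from blood to lumen and stores little mineral. Adhering shell would give luminal or granular deposits. Spontaneous precipitation, which a six-minute incubation limits, would tend to scatter across tissue and resin, while general binding should also darken nuclei and surface epithelium. To mislead you, background would have to survive the rinse and intensely outline capillaries and gland membranes while sparing the neighbouring epithelium in every bird. That is unlikely, and both sites are plausible ones for the enzyme. A section incubated with about 10 µM acetazolamide would be the usual direct confirmation, and I would expect it to be blank.

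Enzyme survival is the other consideration. Aldehyde and ethanol reduce activity, and not necessarily equally for all isoenzymes. Strong staining would show that plenty survived, although weak or labile activity in the pale cells could be missed. This limits what you can say about absence without undermining the positive sites.

You could therefore say that, in all six hens, histochemically detectable carbonic anhydrase activity lies in capillary walls and tubular gland cell membranes, with little or none detected in the surface epithelium, and that the cranial and caudal regions share this distribution. Keep the claim to location, since equally black deposits do not establish equal amounts of activity or identify the isoenzyme.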